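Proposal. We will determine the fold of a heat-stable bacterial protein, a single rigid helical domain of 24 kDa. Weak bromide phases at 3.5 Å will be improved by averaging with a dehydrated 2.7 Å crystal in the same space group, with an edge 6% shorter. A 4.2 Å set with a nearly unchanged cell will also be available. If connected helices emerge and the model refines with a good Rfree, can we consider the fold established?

Review. Merging density from such differently packed specimens raises the question of whether they contain the same shape. In multidomain proteins, comparable shrinkage can accompany hinge movements, which probably explain why one operator may then give an unreadable map. That requires parts able to move against each other. This protein is one rigid unit, so repacking can only rotate or translate it, and the operator describes exactly that. The large cell change contributes independent information. Average with the 2.7 Å set as proposed; connected density and a good Rfree would justify the conclusion.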